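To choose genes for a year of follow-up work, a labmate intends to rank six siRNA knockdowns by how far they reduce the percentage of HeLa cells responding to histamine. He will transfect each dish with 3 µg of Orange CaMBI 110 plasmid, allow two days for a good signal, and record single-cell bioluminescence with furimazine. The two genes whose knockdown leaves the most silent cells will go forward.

The ranking is only useful if silence reflects the knockdown, and with this reporter it may not. That amount of Orange CaMBI 110 plasmid produces fluorescent puncta in HeLa cells by about 18 hours. Such cells luminesce poorly and show no response to a stimulus. They would be scored as silent, so a dish with more puncta could promote an irrelevant gene. Allowing two days offers no protection, and the day 4 window used for virally transduced neurons does not apply to HeLa cells.

He should replace the reporter with BRIC, which is free of puncta under the same transfection conditions and gives greater responses. He should time the siRNA treatment so that knockdown is in place at imaging, transfect 3 µg of BRIC plasmid about 18 hours beforehand, and record baseline and histamine responses in 40 µM diphenylterazine. Each knockdown can then be compared with a nontargeting control.

Any Orange CaMBI 110 dishes he keeps would need punctate cells removed by fluorescence, blind to the traces, with the percentage removed given for each siRNA. He should choose his two genes from the BRIC recordings.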